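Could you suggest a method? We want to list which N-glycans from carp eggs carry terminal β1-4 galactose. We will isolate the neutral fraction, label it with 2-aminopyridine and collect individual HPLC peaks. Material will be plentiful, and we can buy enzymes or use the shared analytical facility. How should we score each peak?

Sialic acid covering the galactose is the usual concern, but your neutral fraction excludes it.

The harder part is surveying unfamiliar structures, because a selective test reports unrecognised variants as missing. A short PCR target, for instance, misses papillomavirus integration whenever the viral genome breaks somewhere else. A galactosidase could have a comparable blind spot and leave your list too short.

In zebrafish eggs, an extra β1-4 galactose on Lewis x galactose resists bovine testis galactosidase and blocks α1-3,4 fucosidase. Unshifted peaks there cannot establish absence, even with ordinary controls working. For carp this is only a suspicion, so check it. Start with LC-MS, and fragment glycans having hexoses beyond three core mannoses and one galactose per antenna. Assign linkage with a β1-4-specific galactosidase, with and without fucosidase, but trust its negatives only after testing it on a known capped glycan. Leave the remainder unresolved pending structural analysis.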